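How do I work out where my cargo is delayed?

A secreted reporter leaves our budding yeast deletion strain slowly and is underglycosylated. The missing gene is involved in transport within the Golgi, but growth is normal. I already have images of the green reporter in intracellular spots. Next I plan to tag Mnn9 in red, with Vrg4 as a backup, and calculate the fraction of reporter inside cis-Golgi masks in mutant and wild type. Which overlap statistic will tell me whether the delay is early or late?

The fraction of background-subtracted reporter signal inside the mask is fine. What matters more is the protein that defines the mask.

Mnn9 relies on retrograde transport to remain in the Golgi. If your mutant retains it poorly, some cis cisternae will drop out of the mask, and cargo stuck there will appear to have moved on. A smaller tag cannot correct that. You may also never obtain the strain, because a cell with impaired glycosylation can grow normally yet be unable to tolerate a tagged mannosyltransferase.

1. Catalog the defects. Underglycosylation already argues against Mnn9, and calcofluor white or zymolyase sensitivity would add to the case.
2. Choose outside that pathway. Vrg4 delivers the GDP-mannose that Mnn9 uses, so it is no independent backup.
3. Search your strain records for a Golgi fusion that already works in this mutant. In ecm9Δ, that would be Yol107w-3×EGFP. For you it is only a candidate, and a red version's brightness, tolerability and cis specificity need testing.
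4. Tag both backgrounds at once, with SEC7 as a positive control. Failure confined to the candidate in the mutant means you should move on, since occasional survivors may have suppressors or truncated tags. Tetrads from a tagged heterozygous diploid can settle lethality.
5. Verify overlap with Anp1 in wild type. In each background, compare the candidate with Sec7, which marks the late Golgi, and measure its total and punctate fluorescence. If it fades or disperses in the mutant, the masks are not comparable.
6. Now calculate reporter intensity inside the mask divided by whole-cell reporter intensity, separately for the validated early marker and Sec7. Put the deleted gene back and confirm that any shift disappears.

These cautions come from ecm9Δ in a single background. How often they apply elsewhere is unknown, so rely on steps 4 and 5 for your strain.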